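A standard strain can bring peculiarities that end up reported as findings. I've been reading about the fungus Neurospora, which mutates repeated DNA during mating. Its Mauriceville isolate barely does so, probably owing to a faulty gene, so pooling it with a normal partner makes the process look weaker than it is.

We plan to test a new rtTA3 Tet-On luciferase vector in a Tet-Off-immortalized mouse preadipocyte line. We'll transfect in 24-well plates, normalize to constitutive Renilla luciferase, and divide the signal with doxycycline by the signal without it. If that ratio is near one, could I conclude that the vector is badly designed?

I too would be drawing a general verdict from one background, whose quirks get folded into the number. The fungus lowers an average by lacking something. My cells could lower a ratio by possessing something, the Tet-Off activator tTA, which would inflate the denominator and make me reject a good vector.

In HGrC1 granulosa cells, tTA left from immortalization drives Tet promoters without doxycycline, rtTA3 notwithstanding. For my line, high baseline and little gain remain suspicions. I'll list its introduced regulators, then give parental cells a Tet reporter without rtTA. If the signal is strong and doxycycline suppresses it, I'll judge the vector in a tTA-free host, where a good one should rise roughly 10- to 100-fold.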